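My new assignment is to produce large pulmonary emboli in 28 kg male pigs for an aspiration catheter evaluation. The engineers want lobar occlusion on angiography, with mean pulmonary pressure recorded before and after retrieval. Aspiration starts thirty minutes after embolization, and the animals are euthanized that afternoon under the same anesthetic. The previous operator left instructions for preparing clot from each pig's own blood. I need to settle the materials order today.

Does it matter that pigs dissolve their own clot? It does when central obstruction and high pressure must last for weeks. For that job I would flush in 15 cm silk strands over three weekly sessions, because they persist in the large arteries. Here, retrieval begins after half an hour and everything ends the same day, so the emboli will last as long as we need. Real clot is also what the catheter is built to remove. I will keep the autologous preparation, inject gradually under pressure monitoring, and confirm occlusion before aspiration.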